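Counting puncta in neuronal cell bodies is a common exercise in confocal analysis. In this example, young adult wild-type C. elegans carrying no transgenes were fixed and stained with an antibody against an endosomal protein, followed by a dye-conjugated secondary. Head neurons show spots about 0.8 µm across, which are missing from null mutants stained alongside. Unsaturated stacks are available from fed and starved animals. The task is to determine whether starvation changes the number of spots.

A hasty verdict of "possible tag aggregates" would misread these spots and delay a sound measurement. That concern arises when a protein is visualised through a fluorescent fusion. In particular, mNeonGreen, although monomeric in vitro, can form poorly mobile foci of about this size in worm neuronal somata, even weakly at single copy. Such fusions need a matched tag-only control and a swap to mEYFP.

These animals carry no transgenes, so they contain no fluorescent protein that could aggregate. The antibody detects the native protein, and the loss of signal in null mutants supports its specificity. The ordinary analysis is appropriate.

Code the files so that the scorer does not know the feeding condition. Outline the same neurons in each animal, subtract background, and apply one intensity threshold and size range to all stacks. Count spots in three dimensions so that none is counted twice. Average the counts within each worm, and compare fed with starved animals, accounting for staining batch. Report the difference in spots per cell body with its confidence interval.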